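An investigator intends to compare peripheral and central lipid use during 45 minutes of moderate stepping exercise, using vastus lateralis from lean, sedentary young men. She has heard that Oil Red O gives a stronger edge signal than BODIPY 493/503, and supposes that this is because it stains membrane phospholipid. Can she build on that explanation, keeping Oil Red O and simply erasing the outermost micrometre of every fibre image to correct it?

Regional lipid values arise from staining a section, thresholding its image and counting the bright pixels in each zone, so they reflect the stain as well as the tissue. Oil Red O yields about half as many droplets as BODIPY, and locates nearly half its signal within 5 µm of the membrane, compared with just over a quarter. It may also show exercise depletion only peripherally when BODIPY shows it in both zones.

Membrane staining is a plausible contributor, since Oil Red O is less specific for triglyceride, but it is not an established cause. High background may conceal droplets, washing or thresholding may lose central ones, or BODIPY may count too many. The exercise discrepancy could also come from a noisier stain missing significance. Erasing the rim assumes that the difference originates there. It would recover no missing central droplets and would discard real peripheral ones.

The better course is BODIPY, which, though not proven unbiased, detects more droplets and measures content more repeatably. Paired biopsies are mounted on one slide as 5 µm cryosections, fixed in 3.7% formaldehyde for 1 hour and permeabilised in 0.5% Triton X-100 for 5 minutes. Laminin and fibre type are labelled, and BODIPY is applied in darkness for 20 minutes. Images are taken within a day where possible, with 488 nm excitation and collection at 570–650 nm.

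A reasonable starting sample is at least 13 fibres per type per biopsy. Under uniform thresholds, content is 100 × stained area / region area, calculated for a 5 µm peripheral band and the centre, and reported with droplet density and size. A specifically subsarcolemmal question warrants checking band width, beginning at 2 µm. Regional differences are tested through the region-by-time interaction, and effects are compared with the coefficient of variation (100 × SD / mean) of the same fibres across serial sections.

The investigator should drop the proposed correction and base her regional comparison on BODIPY.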